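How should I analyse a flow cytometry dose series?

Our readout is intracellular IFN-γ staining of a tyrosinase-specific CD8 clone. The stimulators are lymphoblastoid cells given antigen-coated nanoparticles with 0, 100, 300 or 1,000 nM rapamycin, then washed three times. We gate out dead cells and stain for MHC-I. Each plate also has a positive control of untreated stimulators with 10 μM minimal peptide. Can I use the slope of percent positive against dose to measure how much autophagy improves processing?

Your peptide goes only on untreated cells, at a probably saturating concentration, so it cannot reveal what else rapamycin does. The drug can reduce IFN-γ responses after washout even when no processing is required, and normal viability, uptake and MHC-I do not exclude this. Budget for a downward slope, however well you induce autophagy.

Put peptide on stimulators at every dose, including vehicle. Dilute it until the response resembles your nanoparticle response, with both well below the plateau. For each antigen and day, divide the treated percentage by the vehicle percentage to get R. Then test D = ln(R for nanoparticles) − ln(R for peptide) across independent days. This assumes that general suppression reduces both by the same proportion. If both fall and D stays near zero, suspect that suppression. If D differs from zero, check whether fluorescent-particle uptake explains it before saying "processing".

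The effect rests on little evidence, and its cause is unsettled. To check carryover, transfer supernatant from washed, treated stimulators onto T cells responding to untreated, peptide-loaded ones. Any claim about autophagy also needs a second perturbation.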